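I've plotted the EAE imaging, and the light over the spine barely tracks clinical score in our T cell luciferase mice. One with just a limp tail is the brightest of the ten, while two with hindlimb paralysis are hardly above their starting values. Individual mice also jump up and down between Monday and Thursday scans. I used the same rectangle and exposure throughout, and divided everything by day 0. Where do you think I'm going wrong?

My best bet is inconsistent luciferin delivery or timing, given those jumps. Inject 150 mg/kg subcutaneously, image every few minutes, and use the peak. Scanning a few stable mice on consecutive days will test this.

Dividing by day 0 probably adds noise, because that signal is mostly background from T cells elsewhere, which can vary between sessions. Measure a reference patch away from the spine, brain and lymphoid organs. If it jumps too, divide spine flux by it within each scan. Replot on a log scale and see whether your brightest mouse simply started lowest. Also check the photographs for fur regrowth or darkened skin, and keep the rectangle clear of spleen and immunization sites.

Some mismatch is real, though. T cell infiltration often peaks before paralysis, which also reflects lasting tissue damage. Align mice by onset, and validate against cord T cell counts by flow or CD3 staining.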